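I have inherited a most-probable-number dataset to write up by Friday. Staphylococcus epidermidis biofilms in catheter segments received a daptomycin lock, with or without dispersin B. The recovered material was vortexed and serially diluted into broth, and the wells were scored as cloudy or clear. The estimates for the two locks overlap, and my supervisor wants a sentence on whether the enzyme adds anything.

What turns a well cloudy? One living cell will, and so will one intact cluster. Dispersin B could separate clusters that vortexing leaves whole, letting fewer survivors seed just as many wells. I therefore cannot write "no benefit" yet.

I need enzyme-only and buffer-only segments, where a rise with enzyme would suggest dispersal. I also need microscopy of the suspensions we dilute. If clustering differs, I will wash and gently disperse fresh samples from every group, verify matching particle sizes and unharmed control cells, and repeat the dilutions. Friday's sentence will say that extra killing remains unresolved.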